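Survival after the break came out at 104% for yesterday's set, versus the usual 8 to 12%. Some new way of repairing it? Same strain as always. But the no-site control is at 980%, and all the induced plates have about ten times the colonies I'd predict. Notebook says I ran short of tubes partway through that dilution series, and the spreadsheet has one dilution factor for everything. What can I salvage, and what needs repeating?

This is almost certainly a dilution error, with no need for a new repair pathway. The no-site control should be near 100%, so both results are about tenfold high. One missed 1:10 step in the induced series would make the true values 10.4% and 98%, just as usual.

- Check the notebook and any surviving tubes or plate labels for the steps and volumes actually used. Confirm that the uninduced counts look normal.
- If those records establish the missed step, correct the factor and keep the data, with the original counts and a note of the change. Exclude plates too crowded to count reliably.
- If they don't, normalizing to the no-site control gives 104/980, or 10.6%. That assumes both shared the same error, so treat it as provisional and keep it out of final averages.

Unless the dilution can be documented, repeat yesterday's set from fresh cultures, with induced and uninduced plates for both strains. Earlier experiments are unaffected. Replating yesterday's suspensions won't replace a repeat, since cell numbers may have changed.

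Next time, label all the tubes first and, if induction happens on the plates, spread both plate types from the same dilution tube. Give each plate its own dilution and volume entries in the spreadsheet.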